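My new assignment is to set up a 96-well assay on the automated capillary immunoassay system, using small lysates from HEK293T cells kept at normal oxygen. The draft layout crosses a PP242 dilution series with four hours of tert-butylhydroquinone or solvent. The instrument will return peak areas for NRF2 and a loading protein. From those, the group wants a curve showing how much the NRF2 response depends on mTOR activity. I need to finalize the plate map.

A smooth curve would still describe only PP242. In these cells it prevents drug-induced NRF2 accumulation, while Torin1, rapamycin and deprivation of serum and amino acids leave the response standing. Measuring the protein in capillaries doesn't change that biology. Not every lab sees the same thing, so my plate has to check it.

The main addition will be a Torin1 series spanning 250 nM, since it also inhibits the active site. I'll fit in vehicle, 20–100 nM rapamycin and starvation too, all with and without activator, on independent plates. Induction will be the normalized NRF2 area with activator minus the area without.

I also need phospho-S6K1, phospho-4E-BP1 and phospho-AKT Ser473 to verify inhibition. Torin1 must suppress each at least as well as PP242, and I'll go severalfold past the dose where the peaks vanish. PP242 probably hits something else, but it might just inhibit mTORC1 more thoroughly.

If only PP242 removes induction, I'll report a probable off-target effect. If both drugs do as the markers fall, I'll request a genetic test before labeling the curve as mTOR dependence.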